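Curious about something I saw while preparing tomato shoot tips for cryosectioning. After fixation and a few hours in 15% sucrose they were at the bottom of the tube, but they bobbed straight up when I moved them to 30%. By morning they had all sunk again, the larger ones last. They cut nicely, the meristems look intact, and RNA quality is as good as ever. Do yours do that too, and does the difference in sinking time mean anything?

Yes, that is normal for fixed shoot tips. After a few hours in 15% sucrose, the liquid inside them has a density of about 1.06 g/mL, whereas 30% sucrose is around 1.12. They float until enough sucrose has diffused in, and then their walls and other solids, which are denser than the solution, take them down again.

The difference in timing mostly reflects size. Diffusion time rises roughly with the square of thickness, so a tip twice as thick can take about four times as long. Larger tomato tips also have more leaf primordia and trichomes to hold small bubbles. It tells you nothing about the health of the meristem, and your sections and RNA show that the protocol is working.

Keep using sinking as your endpoint, with overnight at 4 °C as the default, and wait for the largest tip before embedding the batch. If one is ever still floating after a day, it probably holds trapped air, and trimming an outer leaf or applying a few minutes of gentle vacuum should bring it down.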